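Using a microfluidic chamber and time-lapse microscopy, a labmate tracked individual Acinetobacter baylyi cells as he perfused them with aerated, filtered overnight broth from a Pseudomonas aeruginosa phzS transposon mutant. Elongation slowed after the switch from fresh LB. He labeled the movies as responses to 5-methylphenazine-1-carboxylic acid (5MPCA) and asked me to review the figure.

That label could blame 5MPCA for starvation or other secreted products, because interrupting phzS may leave little of it in the broth. Outcomes vary by laboratory, so he should check by LC-MS. For the repeat, he should use Escherichia coli expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, cultured at 30 °C with plasmid selection if Acinetobacter tolerates the drug. After confirming production, he should boost the filtrate's activity with 5 mM dithiothreitol just before perfusion, and image identically treated empty-vector filtrate in parallel.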